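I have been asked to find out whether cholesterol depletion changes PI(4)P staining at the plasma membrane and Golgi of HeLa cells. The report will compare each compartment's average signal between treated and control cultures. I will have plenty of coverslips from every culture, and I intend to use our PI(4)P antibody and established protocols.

Wanting two pools from an antibody makes me stop and think. With saponin I will see the plasma membrane and miss the Golgi, and with digitonin I will get the reverse. That becomes a problem when the measurements have to be paired within a cell. For that job I would take the recombinant P4C probe and its full recipe, including warm fixative and ice-cold saponin staining, which shows both pools along with endosomes.

But my comparisons are between culture averages, one compartment at a time. No cell has to show both pools, and I have enough coverslips to divide them without losing replicates.

I will assign coverslips from each culture to both protocols. Within each protocol, I will process treated and control cells side by side, hold the microscope settings constant, subtract background and calculate a mean for each independent culture. Each treated mean gets compared with the control stained the same way, and I won't use brightness to rank the two compartments by lipid content.

I am going ahead with the antibody, using saponin for the plasma membrane and digitonin for the Golgi.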